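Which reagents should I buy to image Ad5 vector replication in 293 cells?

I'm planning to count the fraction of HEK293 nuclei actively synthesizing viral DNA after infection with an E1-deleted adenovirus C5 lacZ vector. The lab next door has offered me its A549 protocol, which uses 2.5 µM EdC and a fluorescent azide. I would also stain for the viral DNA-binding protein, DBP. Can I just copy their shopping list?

**Best answer**

You'll need a different nucleoside and a different dye: 5-vinyl-2′-deoxyuridine (VdU) and acridine orange–6-methyl-tetrazine (AO-6MT). Your neighbors' protocol is sound for A549, but EdC doesn't usefully label adenoviral DNA in HEK293 cells, and moving to HER911 gives you the same trouble. Replication carries on, so you would end up scoring active nuclei as negative.

Don't be tempted by XFD488-6MT or 5-TAMRA-6MT just because they are tetrazines too. Both fail here, while AO-6MT, which intercalates into the DNA, detects the label.

Put 50 µM VdU on the cells 16 hours into the infection and fix them four hours later. Permeabilize, do your DBP stain, and then incubate at 37°C with 50 µM AO-6MT, made fresh in PBS. Allow 4 hours for that step, double what copper click takes. Keep your DBP secondary away from the GFP channel, where acridine orange also shows up.

Take an infected coverslip without VdU through the same staining to set your threshold, then count the nuclei whose DBP compartments clearly exceed it.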